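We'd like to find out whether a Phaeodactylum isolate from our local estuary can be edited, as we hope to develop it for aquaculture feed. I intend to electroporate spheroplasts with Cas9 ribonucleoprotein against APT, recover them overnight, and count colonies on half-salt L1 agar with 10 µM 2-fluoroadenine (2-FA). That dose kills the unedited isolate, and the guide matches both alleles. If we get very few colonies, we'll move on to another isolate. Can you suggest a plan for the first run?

Build a comparison of plates with and without adenine into that run, or you risk discarding an editable isolate. Freshly edited Phaeodactylum cells can give almost no colonies on 2-FA alone, yet many when adenine is added. This holds even though adenine inhibits wild type and the knockouts lack the enzyme that salvages it. The benefit is known in CCAP 1055/1 and has not been established in other strains, so let your own plates decide.

1. Prepare two sets of half-salt L1 plates with 10 µM 2-FA. Add 5 µg/ml adenine to one set.
2. Electroporate one sample with the complete ribonucleoprotein and another without the guide.
3. Give each sample 16 to 24 hours in 10 ml of nonselective L1.
4. Divide each culture equally between the two kinds of plate. Splitting a single transformation keeps differences in delivery out of the comparison.
5. Incubate for around two weeks at 18 °C, with 16 hours of light each day.
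6. Count the colonies, then genotype several by allele-specific PCR and sequencing of both APT alleles. Don't score an unreadable allele as a confirmed edit.

If the supplemented plates give more edited colonies and the guide-free plates are clear, make adenine part of your standard selection. If the two yields are alike, you can use either recipe. If the controls grow or the colonies have no edits, check your 2-FA batch and how densely you plated. If both kinds of plate are empty, investigate delivery and viability before judging the isolate.

Should you have too few cells to divide, put them all on the plates with 5 µg/ml adenine. Base your decision about the isolate on a run that includes those plates and on the genotypes of the colonies they yield.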